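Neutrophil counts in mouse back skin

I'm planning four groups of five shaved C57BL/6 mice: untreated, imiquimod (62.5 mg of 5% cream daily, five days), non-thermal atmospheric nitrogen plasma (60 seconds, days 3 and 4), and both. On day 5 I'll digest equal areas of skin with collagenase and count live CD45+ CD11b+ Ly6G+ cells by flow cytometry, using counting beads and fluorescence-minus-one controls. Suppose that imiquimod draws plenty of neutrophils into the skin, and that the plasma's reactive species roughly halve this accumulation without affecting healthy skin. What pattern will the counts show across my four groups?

Bead-based counts from equal areas measure neutrophils recovered per area of skin, so the extra keratinocytes and other leukocytes in inflamed skin will not dilute the result as they would a percentage. Ly6G also separates neutrophils from the monocytes that imiquimod recruits. What remains is whether the groups differ in other ways that fail to cancel.

The untreated mice receive neither cream base nor gas flow. The base can contribute to inflammation, so the rise over untreated skin belongs to the whole cream. However, both imiquimod groups receive it, so it cannot explain a difference between them. The nitrogen stream does not cancel in that comparison, and it could cool or dry inflamed skin more than healthy skin. To change the pattern, though, two one-minute exposures would have to add or remove a substantial share of an infiltrate driven by daily dosing, which is unlikely. A gas-only group would help establish the mechanism, but is not needed for this prediction.

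Recovery may not cancel exactly either, since thick, scaly skin digests differently from normal skin. This could shift the apparent fold increase over untreated mice, but hardly erase it. Hiding the plasma effect would require about twice the fractional recovery from plasma-treated lesions as from other lesions. With both tissues inflamed, and minced and digested alike, the difference should be much smaller.

The counts should therefore follow the expected pattern. Untreated and plasma-only skin will be similarly low, imiquimod alone will be much the highest, and the combined group will have roughly half the imiquimod count while remaining clearly above baseline. As an illustration, if baseline is 1 and imiquimod gives 20, the untreated, imiquimod, plasma and combined groups would read about 1, 20, 1 and 10 to 11.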